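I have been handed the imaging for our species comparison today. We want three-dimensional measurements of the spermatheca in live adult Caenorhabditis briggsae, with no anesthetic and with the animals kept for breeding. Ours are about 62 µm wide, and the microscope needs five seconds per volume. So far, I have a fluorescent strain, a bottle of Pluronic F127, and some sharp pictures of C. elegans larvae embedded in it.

I cannot take those larvae as a guide. Adult C. elegans crawl about 120 µm per five seconds in this gel, so I should expect my animals to move too. My instinct is to squeeze lightly, but 40 µm spacers leave roughly 24 µm of motion, which would scramble the organ's outline. Getting to 1–2 µm takes 30 µm spacers, which flatten adults to half their width or a little less and create real friction against the glass.

I want 1 − (bead diameter / uncompressed worm diameter) to be 0.5–0.6. With 30 µm beads, I get 0.52. I will not try 15 µm beads, since that much compression bursts adults.

First, I will dissolve F127 to 30% w/v in cold water, mix in uniform polystyrene beads, and hold it at 4°C. Next, I will pick about ten worms into 10 µL of buffer on a slide and apply the suspension around them and to a coverslip. It gels near 12°C, which gives me two minutes. I will lower the coverslip gel side down, push out the buffer with even pressure until the glass sits on a single bead layer, and let it set near 25°C.

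Experience with this mount is mixed even for C. elegans, and using another species is an extrapolation. Before choosing a crop, I will therefore track a mid-body landmark in several animals at five-second intervals. If it jumps tens of microns, I will suspect the gap first. A few microns of internal movement may just need registration, and I can ignore the waving nose.

I will stop by ten minutes, lift the coverslip, dissolve the gel in buffer, and pipette everyone onto a plate. C. elegans handles that duration well, but I need to compare thrashing and broods with unmounted C. briggsae before assuming the same.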